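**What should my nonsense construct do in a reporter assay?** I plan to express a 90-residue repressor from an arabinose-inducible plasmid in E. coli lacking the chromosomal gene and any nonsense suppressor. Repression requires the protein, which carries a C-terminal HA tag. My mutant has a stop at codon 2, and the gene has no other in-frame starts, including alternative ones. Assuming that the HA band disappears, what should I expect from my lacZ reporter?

**Best answer:** Most people would ask about translation restarting downstream, but you have no start codon for that.

Your setup does resemble a risky one, in which a tagged molecule is the only evidence about an untagged one. A stop some twenty codons in leaves a peptide that an HA blot misses and that can apparently remain fully active. Tagging that peptide to test it can abolish its activity, probably because the extra residues interfere with its folding or contacts. The allele then passes for a null when it isn't one.

All of that requires a leftover peptide. Your ribosomes stop straight after the initiator methionine, so there is no fragment to retain activity or to be misrepresented by a tag.

Expect repression to be lost, with lacZ at about the empty-vector level. Run your usual comparison with wild type and treat the mutant as a null.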